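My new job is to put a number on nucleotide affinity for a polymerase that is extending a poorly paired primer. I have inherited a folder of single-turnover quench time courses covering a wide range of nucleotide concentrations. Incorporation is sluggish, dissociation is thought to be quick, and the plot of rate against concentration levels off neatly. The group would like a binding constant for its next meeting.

It is tempting to read off the halfway concentration and be done. That assumes the nucleotide does nothing except fill the active site. If another molecule attaches weakly and hurries the chemistry along, I could get an equally neat plot with a halfway point several times, even ten or more times, the net Kd. That explanation rests on modelling of just one polymerase and mismatch, but nothing in my folder rules it out.

What I need most is a view of binding that does not depend on making product. I will use a harmless fluorescent label on the fingers domain, stop chemistry with a dideoxy primer, and titrate upward from well under the kinetic midpoint. I will also measure release, using excess unlabelled enzyme on extendable DNA to consume free nucleotide.

Removing the 3′-OH could itself shift binding, so I need stopped-flow traces with each primer. Then I will ask one mechanism to explain those traces and the quench data together. Extra equilibrated conformations cannot explain a lasting gap, so I would try nucleotide activation. For the meeting, my slide will say Km.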